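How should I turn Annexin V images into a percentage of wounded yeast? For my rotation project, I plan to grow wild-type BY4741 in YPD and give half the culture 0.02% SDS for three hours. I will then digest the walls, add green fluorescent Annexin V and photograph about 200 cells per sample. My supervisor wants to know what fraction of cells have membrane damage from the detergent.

Calling every cell with a patch wounded would overstate the damage, because digested budding yeast show Annexin V signal at bud scars even when you add no stress.

Follow the Annexin V with Calcofluor white, and overlay the two channels. Scars appear as chitin rings, so ignore any patch on a ring. Keep all other patches, including those on chitin spots. The patches that mild SDS adds coincide with such spots, and you would lose them by rejecting everything Calcofluor stains.

Process the untreated half identically and check that its patches fall mostly on rings. Widespread staining there suggests digestion damage or dead cells. For each half, divide the cells with signal outside rings by all cells scored, and multiply by 100.

If you cross-check by dye uptake, run both halves with and without 20 mM EGTA. It raises uptake under SDS sharply, but it might either prevent resealing or aggravate injury, so neither reading is an exact wounding rate. Give your supervisor the two percentages of cells with signal outside rings.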